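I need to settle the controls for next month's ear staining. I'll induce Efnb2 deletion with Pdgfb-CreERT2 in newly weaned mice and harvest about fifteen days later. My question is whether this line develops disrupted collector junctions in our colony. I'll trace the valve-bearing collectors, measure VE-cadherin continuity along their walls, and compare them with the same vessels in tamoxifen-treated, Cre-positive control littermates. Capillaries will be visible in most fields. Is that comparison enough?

Junction defects can extend beyond the segments a driver targets. In these ears, even the normally spared capillaries develop disorganized buttons. That would matter if I used them as my healthy baseline or wanted to claim that capillaries need Efnb2 themselves.

But I'm measuring collectors, and my baseline comes from collectors in control mice. Whatever disturbs the capillaries, their condition enters neither side of that comparison. I don't need another cross or a capillary analysis. I'll code the slides, calculate one collector score per animal, and compare the genotypes as planned.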